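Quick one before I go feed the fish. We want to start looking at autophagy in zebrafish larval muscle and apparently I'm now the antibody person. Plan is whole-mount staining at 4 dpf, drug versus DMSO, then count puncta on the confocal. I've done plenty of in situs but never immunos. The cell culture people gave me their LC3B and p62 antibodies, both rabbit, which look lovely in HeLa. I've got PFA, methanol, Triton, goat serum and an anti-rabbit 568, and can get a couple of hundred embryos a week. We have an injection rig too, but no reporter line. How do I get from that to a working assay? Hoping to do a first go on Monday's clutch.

I'd use your injection rig to express GFP-LC3, because antibodies that look lovely in HeLa may not recognise the fish proteins in whole mounts. Inject roughly 100 pg of plasmid at most, starting at 25 pg of a muscle-driven Tol2 construct with 25 pg transposase mRNA. Mosaic fibres are easy to count live, whereas reporter mRNA fades by 4 dpf. Request the established GFP-Lc3 line too.

Meanwhile, use Monday's clutch to test LC3B:

1. Add 0.003% PTU from 24 hpf only if pigment obstructs imaging, since it can induce autophagy.
2. Treat 15 larvae per group with DMSO or drug, each with and without bafilomycin (try 100 nM for four hours). This distinguishes increased formation from blocked clearance.
3. Fix in 4% PFA overnight at 4°C, then store in methanol at −20°C.
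4. Rehydrate, permeabilise with 10 µg/ml proteinase K for 30 minutes, and refix for 20.
5. Block in 10% goat serum with 0.5% Triton.
6. Incubate with primary at 1:200 for two nights, then secondary at 1:500 overnight, both cold, washing extensively after each.
7. Image the same somites and count blind, treating each larva as one measurement.

Include a secondary-only control and stain p62 separately, since both are rabbit. Trust the puncta if they rise with bafilomycin and, for LC3, fall in atg5 or atg7 crispants.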